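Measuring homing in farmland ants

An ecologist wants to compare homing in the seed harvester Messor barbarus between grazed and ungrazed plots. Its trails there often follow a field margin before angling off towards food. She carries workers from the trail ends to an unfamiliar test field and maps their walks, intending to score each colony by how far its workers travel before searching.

Scoring only as far as the first sharp turn could confuse trail shape with homing ability. Ants displaced from an angled trail may turn onto its next leg without any scent or scenery to prompt them. Evidence for this comes from another harvester, Veromessor pergandei, so it must be checked in Messor.

The check rests on bearings, since a switch can occur as little as two-fifths of the way to the bend. Superimpose each trail on the test field, with capture at release. Separate the walks at turns over 60° maintained for at least 20 cm, and measure each segment from where it begins. Within each colony, test successive segments using Rayleigh's Z = nr², where n is the number of workers and r their mean resultant length.

A directed second segment supports retracing if its mean heading's 95% confidence interval matches the next leg. Check the bend and release directions too, and use a paired circular test against each worker's nest bearing from its turn. Score search from where headings become uniform, using enough workers to reveal a direction. On trails with several bends, do not assume that every leg is repeated.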